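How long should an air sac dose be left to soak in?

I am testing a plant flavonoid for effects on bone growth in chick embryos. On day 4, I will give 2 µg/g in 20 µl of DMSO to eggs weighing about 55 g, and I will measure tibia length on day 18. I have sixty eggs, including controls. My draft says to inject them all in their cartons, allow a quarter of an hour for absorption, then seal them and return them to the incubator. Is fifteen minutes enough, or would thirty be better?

Leave out the soak altogether. Seal each egg and put it on its side within seconds of dosing, before you touch another.

At this age the embryo rides at the top of the yolk. With the blunt end up in a carton, it lies just below the spot where you put the DMSO. That is the likely reason why even a few upright minutes reportedly cost embryos. Tipping the egg over lets the embryo float away from the solvent. Your draft adds fifteen minutes to an already long and unequal wait, endangering the vehicle controls as well.

1. Keep the eggs horizontal at 37.5°C and 60% humidity, and set up a bench rack that holds them the same way.
2. Candle them, pencil around the air sacs and allocate live eggs at random. Mix the groups through the injection order.
3. Get the labels, melted paraffin and solutions ready. You need 2 µg/g × 55 g ÷ 20 µl, which is 5.5 µg/µl.
4. Pick up a single egg, disinfect the blunt end and drill inside the pencil mark.
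5. Release 20 µl onto the inner shell membrane without puncturing it.
6. Wax the hole and lay the egg down at once. Write your notes afterwards.
7. Put the eggs back in random incubator positions, still lying down, and turn them every six hours.

The warning is based on practical experience, and neither its size nor its explanation has been confirmed. Rehearse with DMSO-only and uninjected eggs, candling over the following days. Losing up to about a tenth by day 18 is a reasonable expectation. If the DMSO eggs do much worse, look at upright time and torn membranes before reducing the volume.

If absorption worries you, assay the flavonoid in plasma or tissue from a few embryos per dose. You will need that evidence before interpreting unchanged tibias as a lack of effect.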